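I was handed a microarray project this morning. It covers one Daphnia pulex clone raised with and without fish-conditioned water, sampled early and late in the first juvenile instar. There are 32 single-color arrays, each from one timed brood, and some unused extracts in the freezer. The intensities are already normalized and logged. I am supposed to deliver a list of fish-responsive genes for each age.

My instinct is to contrast the treatments at each age, but that assumes equal age means equal readiness to molt. Late broods can fall into sub-stages that differ more than the treatments do. If the slower ones are mostly fish broods, I will mistake ordinary development for a response, however many arrays I have. Measuring by hybridization changes none of that.

First I'll confirm that sibling numbers were similar and that nobody pooled broods, since I couldn't undo that. Then I'll find the probes for kkv and nvd1, which should be low after a molt, middling in transition, and high before the next.

I'll paint those values onto a PCA of the 500 or so most variable genes. The evidence for sub-stages rests on a single clone, and timing will shift with clone and temperature, so my own plot has to set the boundaries. The early samples may show no split, in which case they all stay.

Next I need a table of treatment by sub-stage. Only sub-stages with replicated fish and control broods get compared, and my report will list the imbalance and omissions. If that leaves too few, I could screen the frozen spares by RT-qPCR against stable reference genes and hybridize marker-matched ones, though that screen is unvalidated.

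For leftover variation, I'll take PC1 of the two markers, with log intensities standing in for variance-stabilized counts. Having two stages, I'll regress it on stage and call the residuals phase. At each stage I'll run a likelihood-ratio test of `~ phase + treatment` versus `~ phase`, using linear models because these aren't counts.

Finally, I'll check that the treatments overlap in phase. If they don't, I must say the effects can't be told apart. I'll plot adjusted against raw fold changes, examining cuticle and protease genes without deleting them, since many respond to both influences. Adjusting would conceal a fish-induced delay, so I'll also test phase itself as an outcome.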